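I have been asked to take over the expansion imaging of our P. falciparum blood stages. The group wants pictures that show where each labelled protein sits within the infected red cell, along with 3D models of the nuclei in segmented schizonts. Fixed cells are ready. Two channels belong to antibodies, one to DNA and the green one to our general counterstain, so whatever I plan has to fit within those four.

These images come from intact infected cells that are fixed in 4% formaldehyde, anchored, embedded in gel, denatured and swollen. Labelling follows expansion, so I can still decide what the counterstain will show.

With DyLight 488 NHS ester, that depends on the diluent. My instinct is to keep BSA away from anything amine-reactive, but plain PBS would give me dense structures such as rhoptries and centriolar plaques. I need the red cell membrane, parasite plasma membrane and nuclear envelope, which appear when the dye solution itself contains 3% BSA. Blocking alone won't produce them.

My working order will be as follows.

1. I return the expanded gels to PBS, block for 30 minutes in 3% BSA, apply primaries and wash.
2. I combine secondaries, DAPI and 10 µg/mL dye in 3% BSA/PBS, and stain for 2.5 hours at room temperature, gently shaking in the dark.
3. I give three 10-minute washes in PBS with Tween-20 and re-expand in water.
4. I take Airyscan stacks with 0.2–0.3 µm steps, noting the diluent for each.
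5. I subtract NHS from DAPI to sharpen the divisions between nuclei, generate surfaces with an automatic threshold and look for merges and splits.
6. I report DNA-based volumes as expanded, or divide by my measured linear expansion factor cubed, which is about 91 at 4.5-fold.

Support for this is thin, so before the full batch I will cut up one gel and try each diluent. In single BSA slices, I want a host outline, parasite edges and a ring around every nucleus, regardless of overall brightness. I also need nuclear interiors to survive subtraction.

The mechanism is unknown, so I won't call this a lipid stain. Automated whole-cell segmentation would need its own validation. If anyone wants rhoptries too, I'll stain another piece in plain PBS.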